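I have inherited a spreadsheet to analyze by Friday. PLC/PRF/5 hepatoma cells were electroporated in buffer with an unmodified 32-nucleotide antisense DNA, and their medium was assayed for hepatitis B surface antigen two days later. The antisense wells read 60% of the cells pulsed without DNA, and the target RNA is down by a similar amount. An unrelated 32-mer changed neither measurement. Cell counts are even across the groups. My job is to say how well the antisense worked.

The DNA went in by electroporation, which settles my choice of baseline. Had this 32-mer been packaged in branched polyethylenimine, I would expect the complex itself to take away roughly half the secreted antigen, even in healthy cells, and I would need a length-matched non-targeting complex as my denominator. These cells never met that polymer, and the unrelated oligo left them unchanged. I can use the mock-pulsed wells as usual: 1 − 0.60 gives 40% knockdown. I will add the replicate spread and put the supporting RNA result beside it.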